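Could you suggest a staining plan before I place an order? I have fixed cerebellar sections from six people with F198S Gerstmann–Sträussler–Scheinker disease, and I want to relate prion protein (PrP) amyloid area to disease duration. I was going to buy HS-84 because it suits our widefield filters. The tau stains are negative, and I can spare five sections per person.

Use thioflavin S for the measurement. HS-84 can fail to label F198S cerebellar cores and instead illuminate a halo, probably amyloid-β (Aβ), even in tau-negative tissue. You could end up correlating duration with the wrong protein.

For each person, flank the thioflavin section with mid-region PrP and Aβ immunostains. Retain cores positive for both thioflavin and PrP, cut Aβ halos out of the masks, and express the remaining area as a percentage of tissue sampled. Adopt HS-84 only if a pilot, run with a positive control, shows it filling those same cores.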